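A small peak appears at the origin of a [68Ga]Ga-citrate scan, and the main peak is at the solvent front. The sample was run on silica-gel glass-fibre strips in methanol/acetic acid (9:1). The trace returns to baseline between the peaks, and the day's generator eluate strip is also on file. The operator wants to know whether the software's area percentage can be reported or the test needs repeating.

**Likely cause.** The small peak is ordinary unlabelled gallium, together with any colloid. This system leaves both at the origin and carries gallium citrate to the front.

**What to rule out.** A slow peak can understate the impurity when cellulose paper is developed in aqueous acetate buffer. Free 68Ga may then appear at both Rf 0.2 and 0.95, with the latter buried in the product. The remedy there is iTLC-SG, which resolves them at roughly 0.1 and 0.9, plus an acid-citrate-dextrose strip for colloid. This run used neither paper nor aqueous buffer, so the scan can be read in the normal way.

**Action.** Reports on these separations are mixed, so check as usual that your eluate strip shows activity only near the origin. Set the integration boundary in the flat stretch between the peaks, and make sure background and decay corrections are applied. Then accept the area percentage, which is 100 × front counts / total strip counts. Compare it with your specification, customarily above 95%. The origin peak alone does not call for another test.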